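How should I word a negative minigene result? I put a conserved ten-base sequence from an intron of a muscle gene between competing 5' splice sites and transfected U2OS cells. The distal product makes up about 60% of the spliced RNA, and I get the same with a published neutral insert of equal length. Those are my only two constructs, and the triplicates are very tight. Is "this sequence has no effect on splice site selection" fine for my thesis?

That sentence could write off a working suppressor. Your inserts behave alike, which would also happen if both suppressed the intron-proximal site. Tight triplicates cannot separate these explanations.

A published insert may have earned the name "neutral" just by lacking exonic enhancers and silencers. Intronic motifs run to hundreds and are only five to seven bases long, so one easily fits inside it. Between competing sites, they usually push splicing toward the distal one. That tendency rests on limited evidence, mostly from tandem copies, so measure it in your own system.

For now, write: "The sequence was indistinguishable from the reference insert, and its activity is unresolved." If the reference is a known suppressor, add that yours may suppress too. Then settle the matter as follows.

1. Search every control, across its cloning junctions, for conserved intronic elements as well as exonic enhancers and silencers. Use all family members, since a representative can miss a match.
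2. If you have no motif list, use mammalian alignments of the 400 intronic bases on either side of internal exons. Count words of five to seven bases and keep those conserved more often than others of equal length (chi-squared, Bonferroni-corrected p below 0.001).
3. Above all, run six to nine unrelated ten-base controls in triplicate alongside your sequence. A clean search does not guarantee inactivity.
4. Compare their distal / (distal + proximal) values. Reclassify those with both a motif and the shift it predicts, and say so. Plot unexplained outliers too.
5. Test your sequence against the average of the rest, using a t test at p below 0.01, and ask whether the difference exceeds their scatter.
6. See whether the call holds against the most suppressive control left.

Whatever you find, its role in the muscle gene itself needs a separate experiment.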